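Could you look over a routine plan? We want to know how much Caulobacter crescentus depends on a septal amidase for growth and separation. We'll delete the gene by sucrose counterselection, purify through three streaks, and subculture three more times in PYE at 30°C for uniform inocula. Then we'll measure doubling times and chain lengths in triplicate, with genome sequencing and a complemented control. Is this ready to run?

I count at least six rounds of growth before anyone measures anything. A population that starts out badly impaired may find ways of coping during that much propagation, and the first observation then records a partly recovered state.

Your purification and subculturing could allow this. If so, doubling times and chains would both come out too short, and you might call the amidase largely redundant. The precedent is Campylobacter jejuni, whose amidase mutant can shed much of its growth and chaining defect in roughly five passages with no suppressor detected. That evidence is qualitative and unexplained, so for Caulobacter it is a reason to check. Your controls won't do so: sequencing searches for mutations, and complementation assigns the remaining defect to the gene, but neither tells you how bad things were at first.

Before running it, add a comparison between minimally passaged isolates and their descendants. Freeze several independent deletions as soon as they are identified, keeping tiny or sticky colonies. Record growth, texture and morphology immediately, starting on plates in case broth fails. Take mutants and parent through all six passages, freezing intermediates, then examine early and late stocks together with minimal regrowth. Use gently prepared light-microscope mounts and watch for loss of the longest chains.

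If the stocks agree, your routine is reasonable for those traits. If the later ones are healthier, report both with passage numbers, and use the earliest to say how much the cells depend on the enzyme.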